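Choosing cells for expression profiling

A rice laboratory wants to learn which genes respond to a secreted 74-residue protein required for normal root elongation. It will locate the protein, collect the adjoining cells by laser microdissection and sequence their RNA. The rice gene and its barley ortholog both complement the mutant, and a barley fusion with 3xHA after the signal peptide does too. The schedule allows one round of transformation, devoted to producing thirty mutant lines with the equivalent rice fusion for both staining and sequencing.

The transformation should be spread across several designs: the intended fusion, a shorter tag and a different position, with the working barley line retained. Shared function does not guarantee shared tag tolerance, which may depend on charge, processing and terminal structure. The rice fusion could reach the cell wall yet be wholly inactive, and all thirty lines would then yield essentially mutant expression profiles. The evidence is too sparse to predict this from sequence identity.

Allocate n = ln(0.05)/ln(1 − p) lines to each design, rounded up, where p is the untagged rescue frequency. For p = 0.3, nine lines give at least a 95% chance of a rescuer if activity is unimpaired. Compare root lengths with wild type, mutant and untagged complement, and reject designs that are repeatedly secreted intact without rescue.

If all rice fusions fail, let the barley fusion guide dissection as a stated surrogate. Before sequencing, corroborate its compartment by immunoblotting wild-type root fractions for untagged rice protein, with compartment markers and a control for broken cells.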